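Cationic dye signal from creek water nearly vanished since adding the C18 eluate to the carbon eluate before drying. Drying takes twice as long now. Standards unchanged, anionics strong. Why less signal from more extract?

Most likely, anionic surfactants from the C18 eluate are masking your cationics. C18 mainly recovers anionics and carbon mainly cationics, so combining them undoes a useful separation. The assay needs cationics to pair with an anionic dye, but the added anionics compete for them and form colourless pairs. Your standards contain no competitor, and a large anionic excess would still read strongly.

Go back to drying and assaying the eluates separately, and add the results afterwards. To confirm the cause, split one carbon eluate three ways, keeping final volumes equal:

- Dry the first normally as your reference.
- Dry the second normally, then add a matching share of separately dried C18 extract just before the assay. A drop here shows masking.
- Add clean solvent to the third so it dries for twice as long. A drop here shows drying or wall losses, the less likely cause, since quaternary ammonium surfactants aren't volatile.

For drying losses, stop at just dry, stay below about 40 °C, and wet the walls with a little methanol before adding water, matching it in the standards. Pulling air through the cartridges for 10 to 15 minutes before elution also removes water that slows drying.

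If you need one combined extract, pass it in methanol through a strong anion exchange resin to remove the anionics, checking recovery with a cationic spike. That also uncovers any cationics masked within the C18 fraction. Treat the combined cationic results so far as underestimates.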